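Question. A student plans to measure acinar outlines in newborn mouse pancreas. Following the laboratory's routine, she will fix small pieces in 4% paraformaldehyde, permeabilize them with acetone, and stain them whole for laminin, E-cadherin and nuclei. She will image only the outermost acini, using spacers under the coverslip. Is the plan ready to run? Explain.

Model answer. Poor antibody penetration is the familiar objection to whole mounts, but only surface acini will be imaged.

Very young tissue is to be exposed to an extracting agent and then measured for shape. Such treatment can distort a structure if it removes whatever was propping it up. When newborn pancreas is decellularized with acetone and dilute NaOH, its lobules collapse, probably because the immature matrix depends on the cells for support. That procedure calls for crosslinking the intact tissue first, in 5 mM EDC for 5 minutes.

This kind of collapse requires the cells to be removed, and hers stay. Paraformaldehyde fixes their proteins in place, and acetone then extracts lipids while leaving the cell bodies within their basement membranes.

The plan is ready, and needs no EDC. She should fix, permeabilize, stain and mount by the usual routine, then measure the outlines.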